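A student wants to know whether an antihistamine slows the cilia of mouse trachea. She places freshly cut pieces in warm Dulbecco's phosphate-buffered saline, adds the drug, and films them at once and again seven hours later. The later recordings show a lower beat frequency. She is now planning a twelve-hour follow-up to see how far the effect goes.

Such readings arise from living cells whose beating reflects the bath and elapsed time as well as any drug.

**1. Has she shown that the antihistamine slows cilia?**

She has not. Untreated cilia also slow in that solution. It supplies salts and buffering, but long sessions call for glucose.

**2. What should the follow-up use?**

She should dissect, store and film in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, holding the pieces at 37.5 °C without added CO₂. This supports frequency for twelve hours with no added calcium, magnesium or buffer. The evidence is slim, so she should try it for the whole duration beside L-15 containing 10% fetal bovine serum, examining fluid movement, viability and pH.

**3. If treated pieces then keep their starting frequency, is the drug inactive?**

It may still be active. With glucose, untreated tissue speeds up by roughly a third, so a flat trace could mean inhibition. She must compare treated and untreated pieces from one mouse at the same elapsed time.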